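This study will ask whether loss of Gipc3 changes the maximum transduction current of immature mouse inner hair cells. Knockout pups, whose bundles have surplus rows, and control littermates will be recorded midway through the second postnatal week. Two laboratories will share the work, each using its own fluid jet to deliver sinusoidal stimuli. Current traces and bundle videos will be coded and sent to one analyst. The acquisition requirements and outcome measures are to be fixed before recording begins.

Both laboratories will record sweeps consisting of a sinusoidal burst, an offset step toward the tallest row, and an identical second burst. A single burst is inadequate for the study's question, because knockout cells resemble controls on that measure and yet produce more current after the step. A safe sinusoid probably opens only some of their working channels. The additional current may arise in the surplus rows or reflect altered adaptation or mechanics.

Operators will treat all cells alike. Each burst will comprise three cycles at 40 Hz, delivered through a 10–15 µm tip at 1–3 µm from the bundle. Drive will be set for each cell by increasing it until the response peaks flatten, while remaining short of row separation. It will not be raised further in pursuit of a larger response, since splitting a bundle can reduce its current. Operators will try a small step initially and enlarge it, under continuous observation, until the second response reaches a plateau.

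Each recording will include interleaved burst pairs without a step, to measure the effect of repetition. The same small stimulus will open and close the recording, to detect lasting change.

The analyst will use the videos to exclude all sweeps acquired after any separation of rows. Responses without flattened peaks will be retained and labelled as lower bounds. For each cell, gain will be calculated as the average second-burst response divided by the average first-burst response, separately for pairs with and without the step.

Both currents and the gain will be reported by genotype, with comparisons made within each laboratory before pooling. Similar first-burst currents will not be accepted as evidence of an unchanged maximum, and the conclusion about genotype will rest on both bursts together.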